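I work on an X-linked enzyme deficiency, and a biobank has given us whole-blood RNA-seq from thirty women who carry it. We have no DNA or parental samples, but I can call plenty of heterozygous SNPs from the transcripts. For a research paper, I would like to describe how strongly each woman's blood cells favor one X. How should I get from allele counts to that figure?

A quick X-only calculation could label a woman as skewed when her library is imbalanced across the genome. This happens in some public animal data, possibly from mixed material, and survives bias filters. I cannot say how common it is in your biobank, so test each woman.

Run chromosomes 7 and 8, the closest to the human X in size, alongside the X with the same variant caller and settings. After mapping-bias correction, choose each gene's deepest SNP, requiring ten reads on both alleles and a cohort mean reference fraction of 0.40–0.60. Leave out pseudoautosomal and escape genes. With ten SNPs or more per chromosome, compute x = max(r, 1 − r) from the reference fractions and fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, keeping μ within 0.5–1.

**If chromosome 7 or 8 reaches 0.60, set that sample aside, however convincing its X looks.** Confirm that most samples fall lower. For those, the X value approximates the majority cell fraction. It will not reveal whether the disease allele is active, and women with nearly total skew will be missed without genotyping.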